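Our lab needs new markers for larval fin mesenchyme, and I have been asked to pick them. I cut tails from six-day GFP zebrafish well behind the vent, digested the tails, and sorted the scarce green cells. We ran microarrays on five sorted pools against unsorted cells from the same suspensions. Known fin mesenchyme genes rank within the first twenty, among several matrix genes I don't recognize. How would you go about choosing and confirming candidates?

Your cut behind the vent is the detail that matters, because it leaves the pancreas, liver and intestine out of both samples. When entire larvae of this age go into a sorter, digestive cells can pass as green and fill the leading ranks with abundant enzyme transcripts, leaving true markers far below. Your suspensions contained no such cells, so choose from the top as usual.

Normalize the arrays and compare each sorted pool with its own reference in a paired analysis. Retain genes that are clearly above background and pass your false discovery threshold, then order them by fold change. Review any that look like responses to cutting or digestion. Take ten to fifteen of the best, including the unfamiliar matrix genes, whose position beside established markers is encouraging.

Confirm them by in situ hybridization in uncut six-day larvae, using the reporter to identify the mesenchyme. Look closely at the overlying epidermis, since it also makes matrix proteins. Keep the genes whose staining coincides with your labelled cells.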